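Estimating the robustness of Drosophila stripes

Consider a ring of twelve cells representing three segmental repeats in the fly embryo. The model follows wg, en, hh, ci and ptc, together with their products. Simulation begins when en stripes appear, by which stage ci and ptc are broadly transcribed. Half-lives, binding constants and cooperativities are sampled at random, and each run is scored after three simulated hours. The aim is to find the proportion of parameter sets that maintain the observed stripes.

Calculate the existing background before each run. In one cell without EN or HH, set the derivatives of ci, CI, CN, ptc and PTC to zero and solve by root finding, using that run's parameters. Assign the answer to all cells except en cells, which keep zeros, and then seed the stripes.

Zeroing these species everywhere lets WG activate en before its repressor CN appears. Capable parameter sets then settle into wrong patterns, which can lower the score severalfold. Because the size depends on the model, report results from both starts.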